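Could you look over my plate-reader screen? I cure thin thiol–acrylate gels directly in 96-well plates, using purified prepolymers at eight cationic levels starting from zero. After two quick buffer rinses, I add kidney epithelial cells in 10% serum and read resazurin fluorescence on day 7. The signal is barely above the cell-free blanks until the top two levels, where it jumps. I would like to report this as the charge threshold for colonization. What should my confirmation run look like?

Dialyze the cured gels against water for several days, and run them beside gels rinsed your usual way. Your threshold may move or vanish. Briefly rinsed networks can hinder colonization even when the prepolymers were pure, probably through leftover free polymer or solvent. High charge can offset this, so the jump may only mark where that compensation begins. Simply repeating the screen would reproduce the problem.

1. Prepare all eight levels in three sets of plates: dialyzed and disinfected, disinfected only, and rinsed only. Cast the dialysis set early so that everything receives the same cell suspension.
2. Submerge that set in a large water bath, clear any trapped air, and replace the water daily. A single well holds too little water to extract much. Check that the gels stay attached.
3. Disinfect the first two sets in 70% ethanol for one hour. Ethanol may remove residues too, which is why it gets its own control.
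4. Give all wells three sterile PBS washes and one hour in medium at 37°C.
5. Seed, including bare tissue culture wells, and keep cell-free blanks for each gel and treatment.
6. Image sister wells after a few hours and on days 3 and 7, because resazurin reflects metabolism as well as cell number. Record live density, spread area and circularity (4π × area/perimeter²). Numbers can recover while cells stay round.
7. For each treatment, calculate the cationic-to-neutral density ratios. Use independent cultures as replicates in a two-way ANOVA, and examine the charge-by-purification interaction.

Should the low-charge wells catch up, the threshold depended on preparation. Before accepting any threshold that remains, extend dialysis until neutral counts stop rising. Check stiffness and swelling in PBS on companion gels, since soaking can hydrolyze ester links.

Support for this effect comes from few conditions, and the residue explanation is unproven, so let these plates decide for your cells.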